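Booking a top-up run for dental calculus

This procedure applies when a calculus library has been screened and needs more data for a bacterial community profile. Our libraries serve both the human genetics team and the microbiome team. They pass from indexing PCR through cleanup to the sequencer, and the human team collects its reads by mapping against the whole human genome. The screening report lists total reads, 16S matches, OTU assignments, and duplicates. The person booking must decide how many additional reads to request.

1. Confirm the preparation on the sample sheet. Physical enrichment with whole human genome baits can leave calculus with about half its normal OTU assignment rate, without reducing 16S matches. Our workflow selects human reads by computer after sequencing, which leaves the library untouched, so no allowance for capture is needed.

2. Divide assigned reads by total screening reads. This yield carries forward because the same library will be loaded again. For instance, 700 assigned reads from two million is 350 per million.

3. Divide the target by that yield, and subtract the reads already obtained, because the runs will be merged. A target of 2,800 requires eight million in all, so request six million more.

4. Review the duplicate count and add the standard loading margin. Libraries with few distinct molecules give diminishing returns, and pools are never perfectly balanced.

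5. Analyze the merged data with the screening settings, since a different database or identity threshold would alter the yield. Rarefy on assigned reads, because those are what the profile contains.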